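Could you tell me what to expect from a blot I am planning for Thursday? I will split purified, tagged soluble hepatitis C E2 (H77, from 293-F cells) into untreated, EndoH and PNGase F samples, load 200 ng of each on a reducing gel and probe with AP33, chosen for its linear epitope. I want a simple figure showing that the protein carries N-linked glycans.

Expect a band near 65 kDa in the untreated lane, a barely shifted band with EndoH, and a blank with PNGase F. Although AP33 binds without any glycan, it fails to detect this protein on reducing blots after PNGase F digestion. Conversion of nearby Asn-417 to aspartate may be responsible, though poor transfer has not been excluded.

Show the shift by Coomassie instead. Load a few micrograms per lane, and you will see E2 drop to about 35 kDa. Give PNGase F a lane of its own, at the amount used in the digest, because it runs at nearly the same position.

For the Western, add a mock digest and transfer two identical sets of samples from an unstained gel. Probe one with AP33 and one for the tag. A digested band seen only with the tag antibody means that E2 is on the membrane and AP33 is not recognizing it.

Make the stained gel your main panel, and keep the digest even when its AP33 lane is empty.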